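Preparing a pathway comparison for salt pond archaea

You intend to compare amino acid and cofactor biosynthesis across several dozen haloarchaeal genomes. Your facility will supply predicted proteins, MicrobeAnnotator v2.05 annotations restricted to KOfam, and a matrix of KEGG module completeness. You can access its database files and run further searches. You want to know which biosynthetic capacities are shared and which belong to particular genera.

The supplied matrix may credit pathways on very weak evidence. In bacterial genomes, this version accepts hits to profiles without bit score thresholds regardless of score, lifting module values and completing some short modules. A KOfam-only table retains those hits, and totals of near-complete modules conceal them. Neither the effect nor the benefit of the remedies is established for archaea, so save the matrix at each stage and see what changes in yours.

1. Extract the KEGG Orthologs (KOs) with no threshold from the facility's KOfam release, and look for them in your annotations. This is the essential check. If none occur, go to step 4.

2. Read the e-values of the matching calls, then take those calls out. Rebuild the matrix, representing each protein by its accepted hit with the lowest e-value. Mark every altered module as unresolved, since real genes may have gone too.

3. If you need an excluded KO, run its profile against the sequences used to train it. Readmit only hits that equal or exceed the lowest training score, an option available in anvi'o. Expect very few, with unproven accuracy.

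4. Retain passing hits to profiles that have thresholds, and obtain unfiltered results for those profiles. For each protein still lacking an annotation, select hits with an e-value of 1e-5 or less and a bit score of half the threshold or more. Annotate it only if the selection points to a single KO, then recalculate.

5. Keep track of these rescued calls, which have weaker support than standard ones in bacteria. Compare both kinds with eggNOG-mapper to see how they fare in your archaea. Agreement supports an annotation without demonstrating enzyme activity.

6. Inspect reference alignments, conserved domains and surrounding genes wherever a claim depends on a short module or a recovered call.

Base the genus comparison on the revised matrix, and withhold claims that fail that inspection.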